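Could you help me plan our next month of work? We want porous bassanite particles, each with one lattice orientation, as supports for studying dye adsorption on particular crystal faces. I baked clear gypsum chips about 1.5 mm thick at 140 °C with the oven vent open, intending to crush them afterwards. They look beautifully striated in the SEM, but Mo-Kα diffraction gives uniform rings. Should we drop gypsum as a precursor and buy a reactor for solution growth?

Postpone the purchase and reverse your order of work, so that crushing comes before baking. Chips that thick probably retain liquid water, which dissolves gypsum and reprecipitates bassanite in all directions beneath an aligned skin. Venting cannot reach that water, and later crushing cannot restore the lost orientation.

1. Sieve ground, unheated gypsum below 35 µm, then bake a thin, open layer at 130 °C for an hour.
2. Aim for 15.7% weight loss. Around 20.9% means you have reached soluble anhydrite. Keep the batch in dry nitrogen.
3. Transfer some to carbon-coated grids with absolute ethanol, and take quick electron diffraction patterns. Index any rings that develop, since the beam can generate CaO.
4. Accept the route if porous particles that started as single crystals give single-crystal spots in a consistent orientation. Check several particles and several places on each, because one pattern covers well under a micrometre.

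If you need larger supports, increase the size gradually and test each fraction the same way, as the upper limit has not been established.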